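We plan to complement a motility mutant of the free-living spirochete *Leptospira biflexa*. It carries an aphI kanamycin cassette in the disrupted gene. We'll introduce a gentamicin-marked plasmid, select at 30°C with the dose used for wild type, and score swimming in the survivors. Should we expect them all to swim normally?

Only if the mutant is as drug sensitive as wild type, which you haven't checked. A stock's inherited peculiarities easily get charged to the experiment. In flies, an inbred control can hatch so badly that a harmful mutation looks innocent beside it. Your mutant might survive without the plasmid, making successful complementation look like failure.

For *Leptospira* that is just a suspicion. In *Borrelia burgdorferi*, however, PflgB-aphI can raise the inhibitory gentamicin concentration from 20 to 80 µg/mL, perhaps by weak enzymatic modification. The usual 40 then fails, and selection needs at least 80, confirmed on the marked parent. Don't borrow those doses. Titrate gentamicin twofold against your mutant, wild type and a plasmid carrier, pick a dose that stops the mutant but spares the carrier, and include a no-DNA control.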